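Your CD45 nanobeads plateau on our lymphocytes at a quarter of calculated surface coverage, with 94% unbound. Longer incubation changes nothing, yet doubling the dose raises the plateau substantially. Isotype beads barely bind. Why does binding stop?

Most likely the beads capable of binding have run out, even with 94% free, since full cells wouldn't take more at a higher dose. I'd consider these causes in order:

1. Only a small fraction carries enough accessible, active antibody. Replenish the beads or try a fresh conjugate.
2. Binding has reached a reversible equilibrium, which is less likely with multivalent beads. Raise the concentration by reducing the volume.
3. Free antibody is competing, although doubling the dose doubles that too. Wash the beads before use.

To distinguish them, put the used supernatant on fresh cells, alongside fresh beads at the same particle concentration. Much poorer binding indicates depletion of active beads, while similar binding suggests equilibrium. Improvement after washing implicates free antibody.

To find the real ceiling, repeat 30 minute incubations at 4°C, pelleting and adding fresh beads until loading stops rising. Three rounds may suffice. Run isotype beads alongside, plus one incubation matched for total dose and time, which might do as well. Calculated coverage is only a rough guide.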